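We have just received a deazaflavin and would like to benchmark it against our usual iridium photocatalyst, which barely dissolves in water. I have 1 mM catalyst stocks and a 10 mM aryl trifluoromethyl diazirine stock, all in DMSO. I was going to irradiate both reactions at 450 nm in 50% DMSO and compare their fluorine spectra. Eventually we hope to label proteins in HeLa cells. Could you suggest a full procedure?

The essential change is to test deazaflavin in buffer. When illuminated, it oxidises DMSO to dimethyl sulfone and decomposes faster, so the solvent that suits your iridium would understate its activity.

1. Add 10 µL of diazirine stock and then 10 µL of deazaflavin stock to 980 µL of PBS, pH 7.4. You now have 100 µM substrate, 10 µM catalyst and 2% DMSO.
2. Make up the iridium reaction at those concentrations in 1:1 DMSO/water. Ideally, try each catalyst in the other medium too, trusting buffer most for your application. A water-soluble iridium analogue in PBS offers the fairest single-solvent comparison.
3. Seal the vials and bubble argon through for 10 minutes. Oxygen quenches the catalyst triplet and yields singlet oxygen, which may also damage the catalyst.
4. Illuminate for 1, 2, 5 and 15 minutes, keeping matched controls dark. Early points separate catalysts that both reach completion.
5. Add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire ¹⁹F spectra. The standard appears near −61.4 ppm, the diazirine near −64.2 ppm and the alcohol product near −76.6 ppm.
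6. Divide the diazirine integral by the standard integral to get R, or R₀ for the dark control. Conversion in percent is 100 × (1 − R/R₀).
7. If a reaction levels off early, compare absorption spectra from before and after illumination, and check the ¹H spectrum near 3.1 ppm for dimethyl sulfone.
8. Verify your choice on protein in aerated buffer, where iridium can label more strongly despite equal conversion.
9. Before moving into HeLa cells, measure toxicity, which is likely to favour deazaflavin over cell-permeable iridium. Also try 10 mM glutathione, which may roughly halve conversion with deazaflavin.

Although 2% DMSO is tolerated, the evidence is slim and no upper limit is established. Your paired solvent runs will show how much it matters for your compounds.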